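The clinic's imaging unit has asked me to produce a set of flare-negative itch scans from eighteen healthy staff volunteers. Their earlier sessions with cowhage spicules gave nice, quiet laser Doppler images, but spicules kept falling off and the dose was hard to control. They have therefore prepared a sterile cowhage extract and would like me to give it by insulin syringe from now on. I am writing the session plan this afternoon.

First, I must take the cowhage extract out of the plan and order β-alanine and BAM8-22. Those quiet images depended on the spicules. Put cowhage through a needle and I should expect about ten times the dilated area, plus more pain. The best explanation is that the liquid gets down to mechano-insensitive C-fibres, which drive the axon reflex. I would gain dose control and lose the thing they asked for.

Should BAM8-22's action on mast cells worry me? Not at a low dose. It may leave a little redness at the puncture, but like β-alanine it acts chiefly on mechanosensitive fibres and shouldn't produce spreading flare.

For preparation, I need synthetic interstitial fluid at pH 7.4, containing either 8.9 mg/mL β-alanine or 0.04 mg/mL BAM8-22. I'll double-check that nobody uses the spicule-loading recipes, which are tenfold and a hundredfold more concentrated, respectively.

Each volunteer will get 50 µL intracutaneous injections at distinct spots on the inner forearm, spaced by no less than 10 minutes. Vehicle will show me what the needle alone does, and histamine will show me a true flare.

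With the scan head at 30 cm and a window of roughly 4.5 × 4.8 cm, I'll capture one image before each injection, another at 1.5 minutes and a last at 3.5 minutes. Meanwhile, an assistant will prompt for two 0–10 ratings, itch and pain, every 10 seconds until 6 minutes have passed.

My outcome will be pixel area times the number of pixels clearing baseline noise, from whichever scan is larger. About 1 cm² is my working cutoff, to be tuned against the controls because local reactions can creep past it.

There isn't much data behind these choices, so I'll pilot both solutions before the main bookings. Even then, I won't label a scan from its syringe alone. Trials with spreading flare, or itch peaking below 1, go aside for review.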